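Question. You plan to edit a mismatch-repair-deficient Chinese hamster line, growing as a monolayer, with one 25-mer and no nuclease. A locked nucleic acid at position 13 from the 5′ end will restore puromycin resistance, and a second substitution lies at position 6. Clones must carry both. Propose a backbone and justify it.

Model answer. Only one of two linked features is under selection. Any process that severs the link can therefore produce survivors lacking the other, and shielding an end cannot prevent severing in the middle.

Mouse stem cells usually lose the outer 5′ bases of such oligos, probably through endonuclease action. If hamster cells behave similarly, an ordinary backbone will mostly give resistant clones unchanged at position 6.

I would place three consecutive phosphorothioate linkages immediately 3′ of the second substitution, at 6–7, 7–8 and 8–9, leaving that base as DNA and all other linkages as phosphodiesters. For a position 5 change in mouse cells, adjacent protection works about twice as well as a more inward block. Both species and position differ here, so I would pilot it against the unprotected oligo and choose the design giving more double-mutant colonies per cell plated.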